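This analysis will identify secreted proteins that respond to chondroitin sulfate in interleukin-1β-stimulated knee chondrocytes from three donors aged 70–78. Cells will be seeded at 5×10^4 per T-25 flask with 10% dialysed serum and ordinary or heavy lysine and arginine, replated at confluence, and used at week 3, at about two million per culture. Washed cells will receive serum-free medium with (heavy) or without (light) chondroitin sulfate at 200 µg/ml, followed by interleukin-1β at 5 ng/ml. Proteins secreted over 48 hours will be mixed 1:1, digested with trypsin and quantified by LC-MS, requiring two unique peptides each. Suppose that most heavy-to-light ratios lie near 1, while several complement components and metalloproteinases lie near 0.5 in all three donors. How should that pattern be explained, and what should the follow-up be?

The instrument compares heavy and light versions of each peptide, so I need to ask what could add light signal or remove heavy signal if chondroitin sulfate did nothing.

My first thought is incomplete labelling, since chondrocytes from elderly donors grow slowly and unlabelled protein from treated cells would count as control. But going from 50,000 cells to two million is a fortyfold expansion, or over five doublings. That leaves roughly 2.5% original protein even before turnover, shifting a true ratio of 1 to about 0.95. To reach 0.5, a third of the treated culture's protein would have to be light. Newly secreted proteins also draw on much the same amino acid pool, so poor labelling would depress ratios broadly, whereas most are near 1.

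Could residual serum supply light complement? Bovine and human proteins share some peptides, and carryover would have to match the control cells' own contribution to halve a ratio. That is possible for an individual peptide, but washing, serum-free collection and species-specific sequences make it an unlikely explanation for the whole set. Chondrocytes make complement, and serum would hardly explain metalloproteinases that interleukin-1β strongly induces. Searching against bovine sequences too and excluding shared peptides would deal with it.

I would read the pattern as a real, selective reduction: with chondroitin sulfate, the medium of stimulated cells contains about half as much of these complement components and metalloproteinases, consistent with a dampened inflammatory and catabolic response. I would confirm the leading hits by ELISA or immunoblot in further donors, including unstimulated and chondroitin-sulfate-only cultures to see whether the interleukin-induced rise is specifically blunted. I would then measure transcripts and cell-associated protein to distinguish reduced production from retention or uptake, and assay metalloproteinase activity and complement activation to test whether the change matters functionally.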